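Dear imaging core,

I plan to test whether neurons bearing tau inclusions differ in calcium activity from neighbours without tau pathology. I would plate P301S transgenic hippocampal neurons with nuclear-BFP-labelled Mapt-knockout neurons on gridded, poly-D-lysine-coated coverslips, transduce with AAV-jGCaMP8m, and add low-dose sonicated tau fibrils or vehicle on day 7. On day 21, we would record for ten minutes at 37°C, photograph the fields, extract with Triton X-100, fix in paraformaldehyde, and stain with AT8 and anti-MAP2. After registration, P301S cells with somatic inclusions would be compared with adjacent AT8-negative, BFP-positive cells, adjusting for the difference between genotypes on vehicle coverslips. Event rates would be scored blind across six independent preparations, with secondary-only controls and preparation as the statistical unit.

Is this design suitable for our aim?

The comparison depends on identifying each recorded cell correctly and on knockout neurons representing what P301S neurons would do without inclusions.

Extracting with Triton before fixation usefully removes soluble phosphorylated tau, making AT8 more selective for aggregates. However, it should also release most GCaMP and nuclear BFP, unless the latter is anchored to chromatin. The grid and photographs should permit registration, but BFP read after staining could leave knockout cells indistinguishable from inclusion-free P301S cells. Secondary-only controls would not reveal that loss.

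Including the blue channel in the planned live photographs removes that risk.

Could extraction also make an affected neighbour look clean? That would require the reference cells to express tau. If they were inclusion-negative P301S neurons, Triton might wash away early, soluble phosphorylated tau, and comparing two affected groups would shrink the difference. Findings on such early staining vary between laboratories, so that design would need its own check of unextracted seeded and vehicle cultures. Your reference cells, however, are Mapt knockouts. They may take up fibrils, but they make no tau to template, so there is no seeded pathology for extraction to hide.

Genotype would be a serious confound if you had only seeded coverslips, since both tau deletion and P301S expression can alter excitability. Your vehicle cocultures measure that baseline difference, and adjacent cells share medium and approximate fibril exposure. They also share a network, which limits claims that inclusions act within a single cell, but your aim is only to establish whether the two groups differ.

The design suits that aim. Go ahead with the extraction, the knockout reference and the six preparations as planned, assigning genotype from a live BFP image of each recorded field.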